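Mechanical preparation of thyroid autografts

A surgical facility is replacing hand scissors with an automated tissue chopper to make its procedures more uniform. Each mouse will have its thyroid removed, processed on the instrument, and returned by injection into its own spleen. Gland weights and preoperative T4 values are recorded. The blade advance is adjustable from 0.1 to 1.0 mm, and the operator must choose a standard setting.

Set the chopper to yield pieces about 0.7 mm across, and inject them through a 20G needle. They deform enough to pass its slightly narrower bore. A fine setting promises better oxygenation, but 0.2 mm pieces tend to be lost altogether. With circulation returning in around two days, follicle injury probably outweighs oxygen shortage, whatever drives the blade. Coarser pieces risk hemorrhage, and if 0.7 mm causes bleeding, use 0.5 mm with 23G. Findings are not consistent across laboratories, so validate the setting by examining pilot grafts for intact follicles at four weeks.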